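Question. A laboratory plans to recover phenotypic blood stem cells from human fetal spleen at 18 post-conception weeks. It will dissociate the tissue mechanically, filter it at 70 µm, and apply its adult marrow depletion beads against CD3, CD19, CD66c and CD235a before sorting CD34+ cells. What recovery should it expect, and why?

Model answer. Cells are being discarded on markers validated in a different organ and stage, where fewer cell types may express them. In early zebrafish embryos, for comparison, a marker for one brain structure's progenitors mainly stains adjacent pineal neurons, which are easily misidentified. Here stem cells might be mistaken for granulocyte precursors and removed, making the spleen appear poor in them.

Recovery may therefore be low, though this needs testing in spleen. In fetal liver of the same age, CD66c is broadly distributed among CD34+ cells, as is CD33, so neither is a safe depletion target by default. The laboratory should stain undepleted spleen with each lineage antibody separately, measure the percentage of CD34+CD38−CD45RA−CD90+CD49f+ cells bound, and omit CD66c unless that percentage is negligible.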